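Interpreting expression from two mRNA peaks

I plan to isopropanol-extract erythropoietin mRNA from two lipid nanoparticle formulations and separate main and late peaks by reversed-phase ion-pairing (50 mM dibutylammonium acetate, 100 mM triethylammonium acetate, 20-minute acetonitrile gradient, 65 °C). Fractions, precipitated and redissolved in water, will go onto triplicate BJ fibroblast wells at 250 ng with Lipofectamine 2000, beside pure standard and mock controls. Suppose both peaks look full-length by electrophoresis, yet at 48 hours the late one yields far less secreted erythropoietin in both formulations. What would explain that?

Later elution suggests that this RNA is more hydrophobic, while electrophoresis tells me it isn't substantially fragmented. A few lipid groups attached to bases would fit both observations, adding too little mass to see while obstructing translation.

Could purification itself be responsible? Heat and ion-pairing amines can harm RNA or transfection, but the main peak passes through the same column, buffers and precipitation. The late peak gets only a few more minutes at 65 °C and somewhat more acetonitrile, which is removed afterwards. That is far too small a difference to explain a large loss in full-length RNA. Main-peak expression close to the pure standard would confirm that the workup is benign.

I also wonder whether a smaller late fraction would precipitate poorly and be underdosed. However, if the 250 ng is measured after redissolving, recovery is already accounted for, and a several-fold error is unlikely. Lipofectamine complexes RNA mainly through its phosphate backbone, so sparse modifications shouldn't greatly alter delivery either.

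My reading is that the late peak contains covalent lipid adducts that leave the mRNA full-length but poorly translatable. The likeliest source is reactive impurities, particularly aldehydes formed by oxidation and hydrolysis of the ionisable lipid, which could occur in both formulations. Digesting the fractions to nucleosides for LC-MS would identify the adducts, and cell-free translation would confirm that the defect lies in translation.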